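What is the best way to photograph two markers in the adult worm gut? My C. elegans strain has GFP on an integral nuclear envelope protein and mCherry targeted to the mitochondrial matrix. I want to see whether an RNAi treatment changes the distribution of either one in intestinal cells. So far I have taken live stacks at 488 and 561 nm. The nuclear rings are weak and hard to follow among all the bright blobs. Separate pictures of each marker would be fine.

Split your worms, heat-fixing one batch for the envelope and keeping the other alive for mitochondria. The blobs are likely autofluorescent gut granules, so longer exposures will not improve contrast. A short treatment at 95°C removes nearly all their fluorescence at both wavelengths. Proteins anchored in the nuclear membrane generally come through well, whereas mitochondrial reporters dim or become disorganized, which could mimic an RNAi phenotype.

Rinse adults in S medium, remove most of the liquid, and add about 1 ml of 95°C water. Leave out levamisole, since it can stretch nuclei during fixation. Cool promptly and resuspend in S medium. Find the shortest effective exposure, starting between a few seconds and a minute.

Support for this comes from small sets of images, so verify it yourself. Record live and fixed siblings on one day with unchanged settings. For untagged intestines, (fixed − background)/(live − background) should fall well below one. For tagged worms, confirm that granule-free stretches of envelope retain both intensity and pattern. Expect a rounder gut lumen after heating.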